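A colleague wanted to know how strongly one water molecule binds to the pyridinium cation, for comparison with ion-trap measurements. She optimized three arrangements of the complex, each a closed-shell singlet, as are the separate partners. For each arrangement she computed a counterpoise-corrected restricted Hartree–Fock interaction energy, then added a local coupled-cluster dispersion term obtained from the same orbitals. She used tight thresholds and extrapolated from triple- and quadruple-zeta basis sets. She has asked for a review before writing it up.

Her procedure is sound, and she can keep the restricted energies.

This scheme, HFLD, needs extra thought when the aromatic cation is a radical. The dispersion step then still requires a restricted determinant, but the Hartree–Fock interaction energy is a separate choice. By default it should come from unrestricted Hartree–Fock (UHF), unless spin contamination proves strong. Reusing restricted energies can cost several tenths of a kcal/mol for hydrated aromatic radical cations, possibly because they omit spin polarization.

Pyridinium, however, gets its charge from an added proton. All its electrons are paired, as are those of water and the complex. There is no unpaired spin to polarize the others, so one restricted determinant properly serves both terms:

ΔE_int = E_RHF(complex) − E_RHF(pyridinium) − E_RHF(water) + E_disp

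Both fragments are evaluated in the full basis of the complex, as she has done. There is no reason to rerun the set with UHF. She should make the ordinary accuracy check of one arrangement against DLPNO-CCSD(T), and include deformation and vibrational corrections before comparing with measured binding energies.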